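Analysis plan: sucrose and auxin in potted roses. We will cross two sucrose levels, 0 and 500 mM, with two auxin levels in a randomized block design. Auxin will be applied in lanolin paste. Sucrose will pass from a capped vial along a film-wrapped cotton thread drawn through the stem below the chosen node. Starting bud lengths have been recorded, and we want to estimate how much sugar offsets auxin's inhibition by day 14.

Delivery must change before this interaction can be estimated. From 300 mM upward, sugar can crystallize on cotton despite wrapping, so a weak effect could reflect an unknown shortfall in dose.

We will retain 500 mM and supply it through the rachis, the central stalk of that node's leaf. We will remove all but the two basal leaflets, immediately submerge the freshly cut tip in a 1.5 mL tube of solution, and keep it covered. On day seven, we will trim 0.5 cm and reimmerse it to renew uptake. Sugar-free plants will receive osmotically matched mannitol the same way.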